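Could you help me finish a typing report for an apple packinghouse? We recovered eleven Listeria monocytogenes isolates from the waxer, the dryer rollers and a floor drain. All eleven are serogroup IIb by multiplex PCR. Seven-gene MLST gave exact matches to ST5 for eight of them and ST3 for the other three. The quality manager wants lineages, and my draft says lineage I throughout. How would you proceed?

Send the report with lineage I. A IIb result deserves doubt when the sequence type is novel and falls outside established clonal complexes. Such an isolate needs a sequence phylogeny, because lineage III can be common in packinghouses and sometimes carries the IIb marker, ORF2819.

Your isolates match ST5 and ST3 exactly, and both are well-established lineage I types. Their ancestry is already known and agrees with the PCR. List the sampling site, serogroup, sequence type and lineage for each one. You need no tree or further sequencing to answer this question.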